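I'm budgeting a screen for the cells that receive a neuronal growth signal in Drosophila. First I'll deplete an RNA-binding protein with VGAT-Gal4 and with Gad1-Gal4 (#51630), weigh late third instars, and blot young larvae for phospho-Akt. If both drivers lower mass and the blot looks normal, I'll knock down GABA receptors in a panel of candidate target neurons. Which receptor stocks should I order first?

Hold the order, because those results would not point specifically to GABA. Both drivers only partly match GABA staining in third instars, and the VGAT line that has been examined also labels insulin-producing cells (IPCs), which #51630 does not. They could lower mass through separate neurons. Normal phospho-Akt in young larvae can miss an IPC contribution.

1. Cross your drivers to UAS-CD8::GFP and stain for Ilp2 when growth diverges and in late third instar. Include Ilp2-Gal4 and reporter-only controls. This establishes expression alone.
2. Deplete your protein with Ilp2-Gal4. Since it also weakly labels nerve cord neurons, repeat with Ilp2-lexA::VP16 and lexAOP-Gal80 shielding the IPCs. Their role is established for Sex-lethal, so your gene needs its own test.
3. If your VGAT line labels IPCs, try shielding them there too.
4. Confirm protection by staining your protein, and weigh sexes separately against no-RNAi and no-LexA controls.

If shielding rescues mass, direct that part of the screen at IPC outputs. Map any remaining effect, and buy receptor stocks once it traces to GABA-positive cells.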